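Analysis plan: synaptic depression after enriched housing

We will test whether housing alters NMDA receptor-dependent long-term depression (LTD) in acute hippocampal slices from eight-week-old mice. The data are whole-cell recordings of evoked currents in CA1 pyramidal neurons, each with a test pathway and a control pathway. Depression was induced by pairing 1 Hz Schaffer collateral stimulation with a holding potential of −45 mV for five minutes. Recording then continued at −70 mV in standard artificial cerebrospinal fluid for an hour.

A hasty assessment would wrongly discount these recordings because no antagonist ended induction. That concern applies to bath NMDA, which probably lingers in slices and can leave neurons permanently depolarized unless promptly followed by 100 µM APV for 5 minutes. Here the agonist was synaptically released glutamate, which clears rapidly once stimulation stops, so no chase was needed.

We will therefore apply the usual recording quality criteria, divide each pathway's mean amplitude over the final ten minutes by its baseline, and compare the test-minus-control difference between housing groups, nesting cells within mice.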